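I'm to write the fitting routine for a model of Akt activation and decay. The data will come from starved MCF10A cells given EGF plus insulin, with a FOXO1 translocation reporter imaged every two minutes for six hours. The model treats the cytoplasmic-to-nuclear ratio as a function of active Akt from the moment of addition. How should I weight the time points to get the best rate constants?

Photobleaching comes to mind first, but even fading largely cancels in a ratio. The harder assumption is that the measurement means the same thing all along the trace. After a sudden perturbation, an indirect signal can temporarily have extra sources, and a model with only one source will absorb them into its parameters.

I would naturally weight the steep opening most. Yet in this system the reporter only becomes Akt-specific after about an hour, probably because other kinases help export it at first. I'd overestimate early Akt activity, and might fit the fading of their contribution as feedback on Akt.

The first hour therefore gets no weight as a measure of Akt. I'll request unstimulated, vehicle, MK2206 and ipatasertib traces, expecting a short excursion and then suppression with either drug. The routine will compute the median change under inhibitor divided by that under vehicle, and admit data once this stays near zero for both, with 90 minutes as the default start. That leaves the activation rate poorly constrained, so for that parameter I'll ask for a first-hour time course of Akt or PRAS40 phosphorylation.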